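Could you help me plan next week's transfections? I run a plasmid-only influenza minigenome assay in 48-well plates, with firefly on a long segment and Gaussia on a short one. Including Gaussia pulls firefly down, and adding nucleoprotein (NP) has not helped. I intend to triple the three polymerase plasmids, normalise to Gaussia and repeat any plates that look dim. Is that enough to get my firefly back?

Triple NP as well. Its lack of effect at your present polymerase dose does not show that it will suffice at a higher one. Polymerase on its own can cut expression, hitting firefly hardest, while the normalised numbers look better. This is known from only one system, so test it directly.

1. Set up your current mix, tripled NP, tripled polymerase and both tripled, filling to equal DNA with empty vector.
2. Give each mix firefly-only, Gaussia-only and dual-reporter wells, in replicate.
3. Express every raw reading relative to the same reading under your current mix. You have your firefly back only to the extent that it rises in dual wells.
4. For balance, divide the dual-well firefly/Gaussia ratio by the single-reporter firefly/Gaussia ratio from the same mix. A rise may just reflect weaker firefly-only wells.

Do not repeat polymerase-only transfections simply because they are dim. Check parallel baseline wells, replicate agreement and a control that does not need viral polymerase. Gaussia responds to your treatment, so it cannot report transfection quality.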